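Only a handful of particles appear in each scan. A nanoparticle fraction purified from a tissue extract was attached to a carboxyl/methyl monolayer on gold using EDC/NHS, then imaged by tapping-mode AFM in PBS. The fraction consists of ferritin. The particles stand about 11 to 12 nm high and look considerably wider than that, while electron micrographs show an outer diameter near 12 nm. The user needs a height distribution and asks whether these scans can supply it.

Use the scans, and collect more fields on the same chip. Low coverage on this kind of gold surface is a warning when the sample consists of exosomes or other membrane-bound particles. Their soft membranes can be pulled flat, and rupture or selective capture can leave a population that looks much too small. Such samples are usually better mounted on mica treated with poly-L-lysine and glutaraldehyde.

Ferritin, however, is a rigid protein shell with no membrane to spread. Its height depends little on the choice between these surfaces, and your values already agree with the micrographs. There is no reason to change the attachment chemistry.

Level each image against the bare background, and measure from that baseline to the top of about 100 isolated particles. Give the mean and spread of those heights. The extra width is expected, because the tip is comparable in size to ferritin and broadens its outline, so do not read it as flattening. If counting takes too long, apply a more concentrated sample to the next chip.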